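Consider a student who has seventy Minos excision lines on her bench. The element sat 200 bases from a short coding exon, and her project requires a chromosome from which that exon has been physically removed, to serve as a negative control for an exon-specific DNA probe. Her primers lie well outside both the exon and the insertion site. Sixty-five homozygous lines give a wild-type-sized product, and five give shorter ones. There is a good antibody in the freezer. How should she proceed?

She should follow up the five short products. Sizing becomes risky when you want any allele that abolishes protein, or a functionally normal revertant, because a small or distant lesion can hide behind an ordinary band. Her requirement, however, is the absence of a particular stretch of DNA, and her primers span it. A line that lost protein but retained the exon would still bind her probe, so staining everything would gain her nothing. She can set the sixty-five aside, sequence the five products and keep a line whose breakpoints enclose the exon.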